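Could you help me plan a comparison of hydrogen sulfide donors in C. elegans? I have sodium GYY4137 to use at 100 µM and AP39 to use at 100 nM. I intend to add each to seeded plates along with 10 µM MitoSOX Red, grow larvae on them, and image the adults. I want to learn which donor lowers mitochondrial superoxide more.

Treat first, then stain every group on identical donor-free plates. GYY4137 can quench MitoSOX in agar and could win your comparison simply by depriving worms of working probe. AP39 appears compatible at your much lower dose, but evidence for both is slim.

Check each without worms. Compare the color and fluorescence of seeded plates holding vehicle, donor, dye plus vehicle, and dye plus donor, mixed and incubated as planned. Repeat in buffer with xanthine and xanthine oxidase. If (dye with donor − donor alone) / (dye with vehicle − vehicle alone) falls below one beyond replicate variation, co-exposure is unreliable.

Separate staining still needs piloting. Grow L1 larvae to young adults at 20°C without dye, wash three times in M9, and stain in darkness with 10 µM MitoSOX, just long enough for a clear vehicle signal. After an hour on plain seeded plates, image the terminal pharyngeal bulb at fixed settings.

Check carryover with a brief donor exposure before washing, measure membrane potential, and verify decreases with an independent redox sensor before ranking the donors.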